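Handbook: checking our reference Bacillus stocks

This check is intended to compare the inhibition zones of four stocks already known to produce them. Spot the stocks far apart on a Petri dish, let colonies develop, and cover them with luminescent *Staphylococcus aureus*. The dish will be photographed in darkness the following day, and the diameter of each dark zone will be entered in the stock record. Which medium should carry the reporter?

Most people would reach for molten agar, and it suits this job.

1. Pour an even layer of cooled, seeded agar, because zones need cells held in place. Broth would let them drift.
2. Photograph with a scale, since the result is a distance. Surviving cells at the edge can conceal a producer when light is totalled over a microplate well, but here the surrounding glow simply outlines the zone.
3. Measure two perpendicular diameters to allow for uneven shapes. Keep the agar overlay and record the mean for each stock.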